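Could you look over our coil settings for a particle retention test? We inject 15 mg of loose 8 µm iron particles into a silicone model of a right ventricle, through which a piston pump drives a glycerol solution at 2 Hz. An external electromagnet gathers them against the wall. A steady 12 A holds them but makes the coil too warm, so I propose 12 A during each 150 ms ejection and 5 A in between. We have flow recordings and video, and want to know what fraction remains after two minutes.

Your two-level waveform is a sensible choice, and I would keep the 5 A between strokes.

Holding current becomes a problem when loose particles are used to pace living myocardium. There the field has to vanish for most of each cycle, apparently so that the particles can lift away and hit the wall afresh, and some washout is the price of capture. Your ventricle is silicone and a piston makes its strokes. Nothing needs to be excited, and particles that stay pinned are exactly the outcome you want.

Here is how I would run it.

1. Fix the coil position and measure the field and gradient at the inner wall location at both currents, so that the settings can be reproduced with another coil.
2. Collect under steady current while injecting, and continue until the deposit stops growing on video. Catch escaping particles in an outlet trap, and replace the trap when the timed run begins.
3. Trigger the higher current from the pump. The rise takes roughly inductance × 7 A / driver voltage, so start at least that far ahead of ejection and check the timing against your flow trace.
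4. Run for two minutes while logging coil temperature. Resistive heating follows mean squared current, which is 0.3 × 144 + 0.7 × 25, or about 61 A². That is roughly 40% of the heating at a steady 12 A, and slightly more with an early start.
5. Look for shedding during filling. If it occurs, raise the lower current as far as temperature permits.
6. Stop the flow before turning off the coil. Recover, wash, dry and weigh the retained and escaped particles separately.

Divide the retained mass by the retained mass plus that in the second trap. Check that all fractions add up to about 15 mg, and repeat with fresh loads to estimate the variability.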